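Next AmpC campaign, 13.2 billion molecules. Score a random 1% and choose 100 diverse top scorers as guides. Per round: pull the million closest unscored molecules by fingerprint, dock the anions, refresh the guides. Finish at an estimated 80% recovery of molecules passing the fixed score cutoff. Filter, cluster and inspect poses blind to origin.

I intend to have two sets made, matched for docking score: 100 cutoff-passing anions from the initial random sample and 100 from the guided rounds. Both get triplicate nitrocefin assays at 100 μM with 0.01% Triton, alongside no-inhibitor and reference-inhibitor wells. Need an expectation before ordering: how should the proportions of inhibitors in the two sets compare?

The 20% left unfound will not be a random fifth, because similarity searching favours well-populated families and tends to miss isolated chemotypes. The random-sample set stands in for exhaustive docking, so it can include them.

For that to matter, the missed molecules would have to inhibit much more often at the same docking score. I have no reason to expect that, since the search sees only structures and scores, and both sets share the charge, filters and blind inspection. High recovery also limits the effect. As a rough illustration, if recovered molecules inhibit 25% of the time and missed ones as much as 40%, the full pool's rate is 28%, just three points higher. With 100 compounds per set, the 95% sampling margin on the difference is roughly 12 points.

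**I expect about the same proportion of inhibitors in both sets.** The guided rounds should supply many more candidates of comparable quality. I'll order both as planned and treat a gap of several compounds as ordinary sampling variation.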